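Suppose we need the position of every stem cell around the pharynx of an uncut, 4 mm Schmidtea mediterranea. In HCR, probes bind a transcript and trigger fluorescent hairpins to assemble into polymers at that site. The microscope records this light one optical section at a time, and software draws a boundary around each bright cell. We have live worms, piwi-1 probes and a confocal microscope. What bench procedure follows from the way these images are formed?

The decisive step is a 30-minute incubation in DEEP-Clear S1 at 37°C, even though the worms will already be bleached. A cell's recorded intensity depends on reagents reaching it, label building up there, and that label still fluorescing under the microscope. Proteinase K helps reagents travel inward but leaves cells scarcely brighter, and an SDS soak helps with neither problem. S1 addresses both, with no further gain from digestion. Its THEED, Triton X-100 and urea may strip lipids and loosen tissue, although that explanation is untested.

1. The transcripts must be preserved and the pigment removed. Fix with paraformaldehyde, reduce, store in methanol, rehydrate, and bleach with formamide/peroxide.
2. The interior must become stainable. Apply S1 as above, then wash in SSCT (5× SSC, 0.1% Triton X-100).
3. Probes must bind. At 37°C, prehybridize for 30 minutes and hybridize with 10 nM probes for two hours. Leaving them overnight makes no visible difference.
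4. Only retained probes can start polymers. Give four 30-minute washes in HCR wash buffer at about 23°C, which makes the signal roughly three times as strong as washing at 37°C.
5. Polymers must grow. Rinse in SSCT, equilibrate in amplification buffer, and incubate overnight at room temperature with 60 nM of each hairpin.
6. Free hairpins must leave while polymers stay. Wash for more than an hour in SSCT, post-fix for ten minutes in 4% paraformaldehyde, quench for ten minutes in 0.125 M glycine, and wash again.
7. Fluorescence must last, which rules out Scale S4. ProLong Glass holds specimens still, while Fluoromount-G or 80% glycerol is slightly brighter. Extra clearing with S2 is unnecessary.

Because cool washes could also spare off-target probes, include irradiated worms and a no-probe sample. The ranking of treatments has a narrow evidence base, so verify it where you need it. Inspect individual planes beside the pharynx, since projections can conceal a dark core. Graph cell intensity against depth at constant settings, and check the software's deepest counts by hand.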